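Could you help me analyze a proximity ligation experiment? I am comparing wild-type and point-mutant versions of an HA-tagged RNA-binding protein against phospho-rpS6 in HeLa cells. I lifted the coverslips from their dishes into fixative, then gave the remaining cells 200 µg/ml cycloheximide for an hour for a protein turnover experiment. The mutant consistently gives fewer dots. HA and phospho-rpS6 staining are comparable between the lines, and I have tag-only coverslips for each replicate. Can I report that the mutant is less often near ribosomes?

The usual approach reads fewer dots as less association, which can mislead when cells receive emetine or long, strong cycloheximide before fixation. Those treatments can deplete a regulator's signal alongside eIF2α phosphorylation, a marker of initiation arrest. Your coverslips were already in fixative when the drug went in, so it cannot have affected them. Go ahead with the ordinary analysis. Subtract tag-only dots per cell from each line, divide mutant by wild type within each replicate, and summarize across replicates. With comparable epitope staining, you can report reduced proximity to phospho-rpS6.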